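Acid deprotection should simply uncap a chemical group. On certain very electron-rich rings, hydrochloric acid also removes bromine or replaces it with chlorine, probably by reversing the bromination, leaving close relatives mixed with the product.

Chemical footprinting should cut DNA at chosen bases. Yet the thymine substitute aminoallyl-dU also breaks, by an unknown mechanism, and its bands can be read as guanines. Both procedures generate species that the experimenter never intended.

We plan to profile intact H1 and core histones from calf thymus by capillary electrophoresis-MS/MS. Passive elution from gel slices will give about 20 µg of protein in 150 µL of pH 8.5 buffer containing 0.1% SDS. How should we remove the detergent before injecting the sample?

Any cleanup that can react with the sample risks similar impostors. The customary choice, acetone, probably condenses in this basic eluate and modifies protein. Its +98 Da satellites, like the chlorinated product or extra bands, suggest forms that were never there. It can also lose H1, and chilling or hurrying is no dependable defence.

1. Add 50 µL of 100% (w/v) trichloroacetic acid dropwise, which precipitates H1 along with the cores.
2. Ice for 30 minutes and spin cold at 10,000 × g for 10 minutes.
3. Only now use acetone, as two ice-cold 500 µL washes.
4. Air-dry, dissolve in water, vacuum-dry, and redissolve in 50 mM ammonium acetate, pH 9.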